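In a fly pupa, fat cells carrying Utrophin-GFP crawl more slowly than they should. This reporter probably stabilises the actin that it lights up. LifeAct-GFP labels the same structure without detectably changing speed, so the choice among similar reporters matters.

In yeast, a tagged fragment used to follow the prion protein Sup35 can cancel a mutation's effect on aggregate size, possibly by recruiting proteins that split aggregates. A tagged full-length copy preserves the difference. In each case the tracer takes part in the process, and a better-chosen one interferes less.

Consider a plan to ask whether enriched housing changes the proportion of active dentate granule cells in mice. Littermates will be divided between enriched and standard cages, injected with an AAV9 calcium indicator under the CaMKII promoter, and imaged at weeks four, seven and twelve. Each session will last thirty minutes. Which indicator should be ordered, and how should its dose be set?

Both groups will carry a tracer that interacts with the cells' own signalling, so their common baseline may be artificial. The indicator matches the reporter or fragment, and firing matches speed or aggregate size. Its particular effect cannot be inferred from flies or yeast: GCaMP6s increases granule cell excitability. Activity at week seven could thus be overstated and any housing effect distorted. Removing the tracer also removes the images, so an independent electrical recording is needed.

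Strong viral expression of GCaMP6s or jGCaMP8s in granule cells can cause generalized seizures, typically at weeks 6–8. These then mostly subside, so normal first and last sessions prove little. Seizure risk should outrank sensitivity. Order GCaMP6f, which on limited evidence rarely causes them, and pilot dilutions for twelve weeks with the implant. Record EEG, EMG and video for 24–48 hours weekly, alongside GFP controls. Use the lowest dose giving usable signals, and report and analyse affected animals separately.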